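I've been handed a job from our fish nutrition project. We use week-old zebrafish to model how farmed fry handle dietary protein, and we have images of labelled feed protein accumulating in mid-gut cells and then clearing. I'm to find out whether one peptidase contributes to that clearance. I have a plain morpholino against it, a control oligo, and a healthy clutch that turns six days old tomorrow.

Injecting fresh eggs won't help, since little activity would remain by day 7. Do I need a cell-penetrating version? No, these mid-gut enterocytes are pinocytic, and enough plain oligo gets beyond their endosomes to act.

Tomorrow I'll put siblings in fish water containing 20 µM of either oligo. After 24 hours I'll feed them, keeping the oligo present throughout clearance. I'll score only the pinocytic stretch, since uptake is confined there. Knockdown will be partial, and the approach has a short track record, so I'll measure the peptidase in that stretch too.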